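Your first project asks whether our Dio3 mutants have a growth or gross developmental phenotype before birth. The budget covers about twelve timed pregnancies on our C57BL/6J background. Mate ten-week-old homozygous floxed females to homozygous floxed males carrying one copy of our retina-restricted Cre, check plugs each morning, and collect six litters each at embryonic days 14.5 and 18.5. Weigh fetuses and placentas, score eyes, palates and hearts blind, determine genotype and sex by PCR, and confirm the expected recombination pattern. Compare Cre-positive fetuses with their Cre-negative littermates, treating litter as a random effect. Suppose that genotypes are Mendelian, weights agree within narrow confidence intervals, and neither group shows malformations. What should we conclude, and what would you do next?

I have to be careful about what "Dio3 mutant" means here. Fetal weights and a malformation survey make sense when a gene is missing from the tissues that govern growth and organ formation. Dio3 protects the fetus by inactivating thyroid hormone in the placenta, uterus and many fetal tissues, and my cross leaves nearly all of that intact. Losing it from something as small as the retina is unlikely to change circulating hormone, so I would expect normal weights, palates and hearts even if the gene were essential to all three.

Could the negative result be an artifact? Dio3 is imprinted, with mainly paternal expression, but both alleles are floxed, so parental origin should not conceal an effect. Failed deletion or germline recombination from the father could blur the comparison, but confirming the recombination pattern addresses both. Litter variation is accounted for, and the narrow intervals argue against a sizable missed growth effect. Any effect of the floxed allele itself would be shared by both groups, though nothing here suggests one.

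The normal eyes tell me less than they seem to. Excess local thyroid hormone could disturb cone survival or opsin identity without altering the eye's outward form, and much of cone maturation happens after birth. I think such a defect is plausible, but these collections could not have revealed it.

I would conclude that retina-restricted Dio3 deletion causes no detectable change in survival, growth or gross anatomy through embryonic day 18.5, and make no claim about losing Dio3 throughout the fetus or placenta. That answers the question for this line, so I would close the prenatal study. When funds allow, I would use the same cross to compare cone numbers and opsin staining in littermates at about three weeks of age.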